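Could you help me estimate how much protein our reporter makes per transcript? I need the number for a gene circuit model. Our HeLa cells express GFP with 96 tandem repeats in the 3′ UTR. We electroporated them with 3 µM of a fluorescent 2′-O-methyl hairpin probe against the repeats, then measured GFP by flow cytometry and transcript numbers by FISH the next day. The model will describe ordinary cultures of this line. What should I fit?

Check whether the probe raised expression before fitting anything. At 3 µM, these beacons can increase both mRNA and protein in some lines, and the increases need not cancel in your ratio. Evidence is limited, so test your cells. Titrate from 0.05 to 5 µM and find where the fraction of FISH spots detected at 5 hours plateaus, possibly around 0.4-0.8 µM. Separately, compare 24-hour quantitative RT-PCR and GFP measurements with cells electroporated without probe. Fit your model to data from the lowest plateau dose that changes neither, or from those probe-free controls.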